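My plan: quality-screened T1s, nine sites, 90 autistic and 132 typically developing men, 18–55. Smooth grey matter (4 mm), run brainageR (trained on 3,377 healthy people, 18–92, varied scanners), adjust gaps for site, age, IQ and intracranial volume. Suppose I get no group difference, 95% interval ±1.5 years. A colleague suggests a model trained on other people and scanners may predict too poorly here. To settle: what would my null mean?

Your colleague's concern could operate through added error or lost sensitivity. Unfamiliar scanners can introduce offsets and noise, but site adjustment handles the offsets, provided sites contribute both groups, and the noise is already reflected in your interval. With your sample sizes, ±1.5 years implies residual scatter of roughly 5.5 years, which is unremarkable for brain age prediction.

Lost sensitivity would matter more, because a model predicting nearly the same age for everyone could give a tight but empty null. However, shrinking a true three-year difference to 1.5 would require halving its response. That is unlikely with screened T1s and a large, multiscanner training set covering your ages. The slope of predicted against actual age in your controls will show any such compression. Just let brainageR perform the segmentation and 4 mm smoothing from raw T1s, so the inputs match its training.

Your null would be informative. If centred near zero, it argues against an adjusted average difference much beyond 1.5 years in either direction on this measure, in men like those sampled. It leaves room for smaller effects, regional or subgroup differences and different trajectories over time, but external training is no good reason to discount it.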